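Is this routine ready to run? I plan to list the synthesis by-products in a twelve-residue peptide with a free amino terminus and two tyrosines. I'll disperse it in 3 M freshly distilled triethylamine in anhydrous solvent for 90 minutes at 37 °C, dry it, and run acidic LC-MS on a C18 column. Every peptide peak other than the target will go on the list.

Best answer: Not quite. You will attribute every species to the synthesis, although a large excess of another reagent gets to the sample first. Such a step can manufacture the very things that you are cataloguing. In oxygenase assays, for instance, a routine iron supplement can replace a peroxide product with its isomer, probably by attacking the fragile bond, and the enzyme gets the credit.

Your excess reagent is the triethylamine, and your exposed group is the amino terminus. The target will tend to read low, and the list may gain a by-product that the synthesis never made.

Trialkylamines carry their matching aldehydes, and neither distillation nor dry solvent reliably helps. With triethylamine, acetaldehyde gives a Schiff base at +26.016 Da, which can survive acidic LC-MS.

Add n-propylamine at 7–9 mol% of the triethylamine, and allow 20 minutes at room temperature before adding peptide. Include one sample with untreated base and one with none. If +26 appears only with untreated base, leave it off your list.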